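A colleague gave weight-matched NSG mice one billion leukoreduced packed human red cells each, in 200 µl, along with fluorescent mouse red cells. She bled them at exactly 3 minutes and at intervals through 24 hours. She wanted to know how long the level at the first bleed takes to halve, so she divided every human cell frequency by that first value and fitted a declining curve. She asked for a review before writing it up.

A hasty review would wrongly reject her declining curve on the grounds that human cells rebound in NSG mice. That concern belongs to unwashed, leukocyte-enriched whole blood. There, cells sequestered before the baseline apparently return, lifting normalized values above 100% for a few hours and obscuring clearance.

She used leukoreduced packed cells, which are expected to decline without rebound. Her question also concerns the cells present at the first bleed, so that bleed is the right denominator. Her analysis stands, and she can finish it in the ordinary way.

1. Confirm from the records that doses, weights and baseline times were as intended. An underdosed mouse may clear its cells disproportionately quickly.
2. Check that the fluorescent mouse cells are clearly detectable and remain level across bleeds, which supports consistent sampling.
3. For every animal, compute 100 × the human frequency at each time ÷ the frequency at 3 minutes.
4. Find the two samples on either side of 50% and interpolate the crossing time.
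5. Set the fitted half-life beside that crossing. Logarithmic fits generally agree better, while straight lines tend to give longer estimates.
6. Present the individual halving times and their spread, together with the raw frequencies.

She should anticipate halving within several hours, with wide variation, and few human cells by the next day. Those expectations have a narrow evidence base, so her own observed crossings should take precedence.

The write-up should describe the result as the time to half of the 3-minute level. If a reader also wants the fraction of the injected dose in circulation, that is the ratio of human to fluorescent cells in blood divided by the same ratio in the inoculum. Her present question needs neither a search for a trough nor a model of returning cells.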